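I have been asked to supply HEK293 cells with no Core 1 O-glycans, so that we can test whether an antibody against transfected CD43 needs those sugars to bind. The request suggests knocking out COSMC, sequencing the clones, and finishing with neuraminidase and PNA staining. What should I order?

Guides against COSMC won't be enough. HEK293 cells lacking it still stain weakly with PNA because COSMC2, once written off as a pseudogene, partly covers for it. That signal is probably authentic Core 1, so if our antibody still bound, I couldn't conclude that it ignores the sugar. Perfect sequencing results wouldn't change that.

Removing both genes eliminates the leftover staining. They are close in sequence, so I'll order guides and genotyping primers specific to each, verify both edits, repeat the stain, and hand over the double knockout.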